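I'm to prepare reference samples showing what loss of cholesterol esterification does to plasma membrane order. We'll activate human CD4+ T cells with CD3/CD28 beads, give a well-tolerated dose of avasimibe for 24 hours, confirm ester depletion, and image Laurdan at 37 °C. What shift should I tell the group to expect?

My first thought is that less esterification leaves more free cholesterol, and hence a more ordered membrane. But that forecast comes from the drug's label, and the readout pools many ingredients. If an inhibitor alters several of them, reasoning from its nominal target can get both size and sign wrong. Laurdan reports packing whichever lipids cause it, so my reference would book any sphingolipid effect to cholesterol.

And I have a specific, if thinly documented, reason to expect sphingolipids to move. In activated CD4+ cells, avasimibe suppresses glucosylceramide synthase as well. I should expect fewer esters, more plasma membrane ceramide, and less hexosylceramide, roughly as with the synthase inhibitor D-PDMP. What that combination does to order is untested, so I won't promise a direction.

I'll measure those three lipid classes and free cholesterol. Dividing each donor's treated hexosylceramide/ceramide ratio by the vehicle ratio cancels differences in membrane recovery, and values consistently under one would suggest synthase suppression. I'll also image cells given pactimibe, which spares the synthase, at similar ester depletion, and cells given the selective synthase inhibitor eliglustat. D-PDMP disturbs too much else to serve as more than a lipid benchmark. The samples get labelled as an esterification reference only if pactimibe gives the same shift with unchanged sphingolipids and eliglustat doesn't.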